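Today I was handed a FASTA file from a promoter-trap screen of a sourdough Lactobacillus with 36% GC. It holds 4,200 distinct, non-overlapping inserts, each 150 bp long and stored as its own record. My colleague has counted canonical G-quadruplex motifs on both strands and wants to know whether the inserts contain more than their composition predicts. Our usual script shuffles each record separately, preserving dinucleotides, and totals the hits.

Before running it, I should ask whether the shuffle could flatten anything important. That happens with long contigs, especially at low GC, where G-rich patches extending a kilobase or more generate motifs by chance. Mixing their guanines into the rest of the chromosome lowers the expectation and creates apparent enrichment. For a chromosome, I would therefore randomize within 1-kb windows.

These records are only 150 bp long, though, and no base ever moves between them. An insert cut from a G-rich patch will be just as G-rich in every randomization. A 1-kb window would contain the entire record, so adding windows would change nothing. The usual script is right.

I will run 1,000 randomizations and scan both strands identically. My p-value will be one plus the number of totals reaching the observed count, divided by 1,001. I will send back the raw counts and log2((observed + 0.5)/(null mean + 0.5)), describing the result as a comparison of predicted motifs with the inserts' own composition.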